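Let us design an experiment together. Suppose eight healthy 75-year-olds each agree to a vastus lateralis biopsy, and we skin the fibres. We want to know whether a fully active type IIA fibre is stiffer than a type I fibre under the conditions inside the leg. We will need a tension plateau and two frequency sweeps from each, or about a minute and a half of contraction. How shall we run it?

Many of you will choose a cold bath, having heard that fast fibres fall apart when warm. They can deteriorate under some protocols, but a cold bath tells you about cold cross-bridges. With the right preparation, these human I and IIA fibres hold up for roughly three minutes of maximal isometric activation at 37°C, and about nineteen in twenty give usable data.

Write down three things. First, fix the fibre with glutaraldehyde at points 1–2 mm apart and put your clips there. Second, with sarcomeres at 2.65 µm, pre-activate and activate it once at 15°C. Relax it, reset the length, take a minute or two to warm it, and re-zero force before pre-activating and activating again. Third, oscillate by just 0.05% of its length, from 3 to 200 Hz. Discard it if tension falls by over 10% or the curve fits badly.

Which feature does the protecting is unsettled, so we borrow the complete procedure, solutions included. For our eight donors, we run both sweeps at 37°C and dissect a few extra fibres to cover both types.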